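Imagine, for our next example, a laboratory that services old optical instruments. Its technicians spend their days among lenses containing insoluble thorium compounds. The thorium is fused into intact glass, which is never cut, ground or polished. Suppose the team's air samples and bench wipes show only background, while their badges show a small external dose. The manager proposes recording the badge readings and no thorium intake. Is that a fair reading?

A hasty verdict that these air records hide a large intake would invent an exposure. You may remember that bioassay can imply several times the intake assigned from group air sampling, and that we cross-check when doses approach several mSv a year and detection is feasible. But that concerns people inhaling coarse, insoluble thorium-bearing dust. Look at where this thorium is. It stays inside solid glass, and nothing in the job turns it into dust. The manager is right, so record the badge doses and order no bioassay.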